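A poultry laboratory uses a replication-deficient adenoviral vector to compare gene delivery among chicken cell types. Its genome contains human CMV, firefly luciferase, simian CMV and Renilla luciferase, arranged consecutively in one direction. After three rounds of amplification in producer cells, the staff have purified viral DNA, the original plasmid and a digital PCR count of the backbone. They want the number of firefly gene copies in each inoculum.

Recombination between these promoters, despite merely 61% identity or thereabouts, can remove almost every firefly copy within three passages while sparing the backbone.

Suppose N genomes include a fraction f retaining firefly. The measured firefly/backbone ratio is kf, where k represents assay bias. The plasmid gives k. Measuring both ratios and dividing therefore yields f, so the inoculum holds fN firefly copies and at most that many intact genomes.

Existing evidence cannot predict f. If it proves small, remove the homology by pairing CMV with EF1α, then measure again.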